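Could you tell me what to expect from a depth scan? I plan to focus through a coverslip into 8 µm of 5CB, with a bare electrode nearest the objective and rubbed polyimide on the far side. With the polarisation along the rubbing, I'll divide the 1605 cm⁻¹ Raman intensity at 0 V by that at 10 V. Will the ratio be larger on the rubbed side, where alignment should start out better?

It may be, but notice that your stimulus also acts on the light path. Whenever a treatment changes how much signal a given amount of material yields, that change gets credited to the process under study. Anti-androgen drugs can make prostate cancer cultures seem to grow, apparently because each cell converts more viability dye.

Your field changes the refractive index, displacing and deforming the focus differently at each depth. If the rubbed side loses more light, its ratio will be inflated, and your alignment argument will seem confirmed even if both sides respond alike. Such a gap can be mostly optical, though its size and direction must be measured in your cell.

Include the polarisation-insensitive 625 cm⁻¹ band in every spectrum. Divide the 1605 cm⁻¹ intensity by it, and only then form the off/on ratio. Attribute a gap to reorientation only if it survives and exceeds the noise. To test your idea about starting alignment, compare the normalised field-off intensities separately.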